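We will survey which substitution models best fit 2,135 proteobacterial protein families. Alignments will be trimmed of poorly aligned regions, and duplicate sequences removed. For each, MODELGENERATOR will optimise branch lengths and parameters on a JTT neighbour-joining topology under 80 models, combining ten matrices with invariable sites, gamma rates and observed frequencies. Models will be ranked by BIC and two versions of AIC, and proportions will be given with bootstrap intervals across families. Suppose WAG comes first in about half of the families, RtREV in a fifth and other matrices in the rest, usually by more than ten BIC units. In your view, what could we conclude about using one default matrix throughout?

Let's put the competing quantities side by side. Ten BIC units correspond to five log-likelihood units when models have equal numbers of parameters, as they do when we swap only the matrix. For an alignment of roughly 300 sites, a difference of just 0.05 per site gives 15 log-likelihood units, or 30 in BIC. Our margins are therefore quite believable.

Could the single JTT neighbour-joining tree create them? An imperfect topology might cost tens of log-likelihood units, which sounds comparable. But every model pays nearly the same cost, and only the difference in that cost affects the ranking. We reoptimise branch lengths and parameters each time, and the wrongly resolved branches are mostly short ones that say little about which amino acids exchange. The differential is probably a few units or less, enough to swap near ties but not to overturn most of our winners. Any favouritism should also help JTT, whereas WAG and RtREV come out ahead.

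Next, could amino acid composition be deciding things? Observed frequencies add 19 parameters, costing about 108 BIC units at 300 sites but only 38 in AIC. The criteria may therefore disagree on including frequencies, and a matrix may sometimes win because its built-in composition suits the family. That affects why it wins, but it is still the better fit. An RtREV win implies nothing retroviral about the protein.

With 2,135 families, the 95% interval around one half is roughly ±2 percentage points, far too narrow to hide a universal winner.

We can conclude that no single matrix among these ten fits best throughout. WAG is the best default if we must choose one, but it loses in about half the families, usually by a clear margin, so selecting a model for each family is justified. How often that changes the inferred tree is a separate question, since we have measured relative fit.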